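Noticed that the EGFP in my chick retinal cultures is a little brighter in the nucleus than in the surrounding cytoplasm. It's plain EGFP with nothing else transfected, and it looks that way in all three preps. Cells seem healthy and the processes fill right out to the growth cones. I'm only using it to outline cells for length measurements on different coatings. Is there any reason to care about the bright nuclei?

No, that's normal for plain EGFP. At about 27 kDa, it diffuses freely through nuclear pores, and the nucleus often looks brighter because it fills the thickest part of the cell, while the cytoplasm is a thin rim containing organelles that exclude the protein.

With healthy cells filled to the growth cones, you have what you need for length measurements. Set the exposure for the thinnest processes, even if the cell body saturates, provided the glare doesn't hide where the neurites begin. If you trace automatically, check on a few images that the bright nuclei aren't raising the threshold and clipping faint tips, then use the same settings across coatings.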